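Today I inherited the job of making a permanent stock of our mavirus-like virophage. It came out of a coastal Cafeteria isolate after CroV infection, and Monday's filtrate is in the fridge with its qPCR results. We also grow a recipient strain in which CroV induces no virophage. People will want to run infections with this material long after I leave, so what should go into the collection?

I should bank cloned recipient cells with the virophage integrated in their genomes. Tubes of frozen filtrate would be easier, but the particles are said to come out noninfectious. Going back to the coastal isolate could give me different variants every time.

First I must remove CroV with two 0.22 µm filtrations, so that the recipients survive. I'll inoculate at several doses, passage for a week, and measure polymerase B in washed cells. A culture with 0.1–0.3 copies per host genome should contain mostly single-copy carriers among many empty cells. I'll therefore need several plates at 0.3 cells per well. Positive clones get cryopreserved alongside the untouched recipient.

My successor will thaw a clone, add CroV at a multiplicity of 0.01–0.1, and double-filter after at least 90% of cells die. That weak harvest usually needs one round in the recipient, with CroV at 0.1 and virophage at 0.01 or below to avoid suppressing CroV.

Neither freezing damage nor recovery after years is well documented, so I'll revive a vial now, sequence its product, and schedule repeat checks.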